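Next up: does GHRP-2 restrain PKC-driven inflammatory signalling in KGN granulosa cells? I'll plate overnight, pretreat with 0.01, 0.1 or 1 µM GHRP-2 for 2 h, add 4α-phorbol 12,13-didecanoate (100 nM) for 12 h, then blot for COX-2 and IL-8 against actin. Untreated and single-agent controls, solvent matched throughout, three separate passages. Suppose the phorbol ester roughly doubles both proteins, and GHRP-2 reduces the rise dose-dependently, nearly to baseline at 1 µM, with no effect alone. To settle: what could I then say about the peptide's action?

Let's walk through what touches the cells. The solvent can affect inflammatory signalling, but we have matched it throughout. Plating, medium changes and serum can raise COX-2, but the controls share those. Plastic can adsorb some peptide or phorbol ester, which would mainly shift the effective doses. GHRP-2 does nothing alone, and normalising to actin makes simple cell loss a poor explanation for a nearly complete reversal.

Then we reach the stimulus, and its prefix matters. Phorbol 12,13-didecanoate activates PKC when it has the 4β configuration. The 4α isomer is the standard inactive control, and at 100 nM we should expect essentially no direct PKC activation. So we have not applied the stimulus that our question requires.

What else does 4α-PDD do? It activates TRPV4, a calcium-permeable channel, and calcium entry could plausibly raise both COX-2 and IL-8. However, 100 nM is low for that action, and we have not shown that these cells have functional TRPV4, so it is only a candidate. A mislabelled stock or contamination with the potent 4β isomer could also produce a rise. PKC might even be recruited downstream of calcium, but these blots would not tell us that.

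We could therefore say that GHRP-2 dose-dependently suppresses the rise in cellular COX-2 and IL-8 caused by 4α-PDD in KGN cells, through an unidentified pathway. We could not say that it restrains PKC-driven signalling. To test that, we should check the vial's identity and repeat with 4β-PDD or PMA, keeping 4α-PDD as the comparison control. We would confirm PKC substrate phosphorylation and show that a PKC inhibitor blocks the induction. If authentic 4α-PDD still raises both proteins, a TRPV4 antagonist such as HC-067047 would test whether that channel drives the response the peptide is suppressing.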